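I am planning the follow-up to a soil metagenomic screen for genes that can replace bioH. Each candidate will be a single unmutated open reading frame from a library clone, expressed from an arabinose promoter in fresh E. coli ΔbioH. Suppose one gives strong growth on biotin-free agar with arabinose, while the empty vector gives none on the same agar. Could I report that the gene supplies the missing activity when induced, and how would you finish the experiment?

Yes, that result would support exactly that statement.

Induced plates can mislead when growth of a mutant is used to declare a residue dispensable. BioV lacking its catalytic serine, for example, retains enough activity to rescue ΔbioH when the protein is abundant, so an induced plate makes an important residue look unimportant. Your gene is unmutated, and you are judging no residue. You are asking whether it can do the job when induced, which the plate shows directly. Even if it failed without arabinose, your sentence would remain true.

Finish in the usual way. Sequence the insert, then streak a few independent transformants beside the empty vector on the same batch of biotin-free arabinose agar. Use washed cells to limit biotin carryover, and leave space between the streaks. Put both strains on biotin-supplemented agar too, to show that the vector control is viable. When the transformants give the pattern you describe, photograph the plates and report that the gene complements ΔbioH upon induction.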